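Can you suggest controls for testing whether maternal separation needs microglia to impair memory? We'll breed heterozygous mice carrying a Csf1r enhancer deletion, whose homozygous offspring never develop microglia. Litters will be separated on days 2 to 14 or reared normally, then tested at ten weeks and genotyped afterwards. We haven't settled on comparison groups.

Differences in maternal genotype would be the usual worry, but all your dams are heterozygous.

With any cell-removal experiment, I ask what the method does to the controls. If it challenges them too, their deficit may reflect two insults while being blamed on one. That's the concern with neonatal clodronate, where controls receive anesthesia, an injection and empty liposomes that can alter microglia.

This requires something to be done to the control pups, however. Your mice lack microglia by inheritance, and their wild-type siblings receive nothing. Even tissue sampling waits until testing is over. A separation deficit in those siblings can't depend on a carrier or an injection.

Use the ordinary design: wild-type and homozygous littermates under each rearing condition, with no sham or vehicle arms. Score blind, account for litter, and test the rearing by genotype interaction in each sex, checking that normally reared mutants perform well enough to reveal a decline.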